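Seeing dendritic calcium rise under an N-type channel blocker, a hasty reader would decide that these channels admit none. They do admit calcium, but they also switch on potassium channels that end the voltage spike. Blocking them prolongs the spike, and more calcium enters by other routes.

A similar reader, seeing the pigment zeaxanthin linger in streptomycin-treated leaves, might decide that the enzyme removing it is made in chloroplasts, where the drug stops protein synthesis. It is made outside them, and may be reacting to interrupted repair. Both readers have assigned a neighboring process to the drug's nominal target.

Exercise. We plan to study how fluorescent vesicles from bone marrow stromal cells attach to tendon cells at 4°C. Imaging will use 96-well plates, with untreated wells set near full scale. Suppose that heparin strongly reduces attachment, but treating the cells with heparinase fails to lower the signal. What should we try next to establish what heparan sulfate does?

Solution. The digestion looks like a failure only if the blocker is assumed to speak for its target alone. Heparin corresponds to the two drugs, and other adhesive contacts may be the neighboring process. Unlike the potassium channel, these are unidentified, so we cannot simply block them first. Trusting heparin, we might discard a successful digestion whose increased signal was hidden by the detector's ceiling.

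Heparan sulfate can shield cells from vesicles that bind heparin and are inhibited by it. Between fibroblasts and their vesicles, digesting either side can give 2 to 2.5 times the binding. Evidence elsewhere is mixed, so tendon cells need their own test.

Inspect the images for saturation, and immunostain to confirm removal. Repeat with gain set on digested wells and a linear range reaching five times mock. Then digest the vesicles separately, repurify them, match counts and test for change in either direction.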